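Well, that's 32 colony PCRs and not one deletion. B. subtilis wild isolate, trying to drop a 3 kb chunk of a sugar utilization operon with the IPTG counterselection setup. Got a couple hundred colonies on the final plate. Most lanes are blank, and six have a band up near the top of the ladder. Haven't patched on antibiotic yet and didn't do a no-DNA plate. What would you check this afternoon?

Patch 50 colonies on antibiotic and plain LB first. My bet is that most are counterselection escapers that kept the cassette, making the product too long for your PCR. The six high bands probably represent undeleted loci, so those blanks could also be poor lysis, which is common with Bacillus.

This afternoon, make cleaned-up DNA from a few blanks, two high-band colonies, the wild type and the cassette strain. Run your flanking primers with enough extension for the longest allele, plus a short PCR inside the cassette and another inside the 3 kb region. Include 16S as a template control. For quick lysates, use young colonies, lysozyme for 15 minutes at 37 °C, then boil and dilute tenfold.

Tomorrow, screen only the sensitive patches. If they're wild type, recheck the intermediate's junctions and purity, and the deletion construct. If nearly all are resistant, spot dilutions of three or four fresh intermediate clones with and without 1 mM IPTG, and keep one giving at least 1,000-fold killing. If all kill poorly, sequence the cassette's repressor, promoter and toxin gene. If those are intact, try another version of the cassette, since one tuned for a lab strain may not suit your isolate.

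If your second step is a transformation, repeat it with a no-DNA plate. Similar counts mean recombinants are buried in background, likely because wild isolates are often poorly competent. Try about 1 µg of DNA with 1 kb arms at several points around the end of exponential growth, with inducible comK as the fallback.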